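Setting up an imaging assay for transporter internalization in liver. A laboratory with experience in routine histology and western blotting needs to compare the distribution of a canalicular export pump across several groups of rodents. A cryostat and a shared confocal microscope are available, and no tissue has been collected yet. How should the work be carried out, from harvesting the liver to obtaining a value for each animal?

I would stain frozen sections for the pump and ZO-1, which outlines the canaliculi, and measure intensity profiles across them. Start with a pilot including a positive control, such as rat liver taken 20 minutes after intravenous estradiol 17β-glucuronide at about 15 µmol/kg. Five or six animals per group is a reasonable starting plan.

Harvest at the same time of day, alternating groups. Immediately cut 3 to 5 mm pieces from the same lobe, embed in OCT and freeze in isopentane chilled with liquid nitrogen. Store at −80°C, keeping extra tissue for a blot of total pump abundance.

Cut 5 to 7 µm sections onto charged slides and fix in methanol or acetone for 10 minutes at −20°C. Block in 5% normal serum for an hour, then apply primaries from different hosts overnight at 4°C, titrating around 1:100. Use cross-adsorbed secondaries at 1:500 for an hour and mount in antifade. Include every group and a control without primary in each batch. If morphology is poor, try 4% paraformaldehyde fixation and sucrose cryoprotection before freezing, though this can mask epitopes.

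Image coded slides within a week using a 60× or 63× oil objective, one Airy unit and roughly 100 nm pixels. Keep settings fixed and avoid saturation. Choose eight to ten fields per animal from two or three sections using only ZO-1, sampling lobular zones consistently.

In Fiji, draw lines 8 µm long and 0.3 µm wide perpendicular to straight canaliculi, aiming for 30 to 50 per animal. Require two ZO-1 peaks with a deep valley and heights within 15%, since unequal peaks suggest tilt. Subtract background and sum the pump signal in 0.5 µm windows centered on both peaks. Divide by the summed cytoplasmic signal from the next 0.5 µm outward and a deeper 1 µm window on each side. Omit the center, which tends to weaken group differences, probably because a thin optical section can sample either lumen or microvilli there.

Average within fields, then within each animal, and compare those animal values by ANOVA. Internalization should lower this ratio, so verify that with your positive control. Dilation can also alter profiles, so record ZO-1 spacing too and confirm key results by blotting membrane fractions.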